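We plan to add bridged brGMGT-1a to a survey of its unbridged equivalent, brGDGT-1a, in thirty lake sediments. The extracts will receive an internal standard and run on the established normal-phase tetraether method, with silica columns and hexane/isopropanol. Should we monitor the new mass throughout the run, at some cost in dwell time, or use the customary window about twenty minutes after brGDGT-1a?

A ready-made retention rule is being asked to place a new target. Such rules mislead when the compounds or conditions behind them differ from those at hand, because they predict the old behaviour regardless. On reversed-phase C18, for example, the early elution of bridged isoprenoids suggests a window that misses brGMGT-1a, whose two peaks follow brGDGT-1a by about 0.4 and 0.7 minutes.

This survey, however, uses normal phase. The twenty-minute delay describes these very branched compounds in this very separation mode, so nothing is being extrapolated.

Take the second option. Locate brGDGT-1a at m/z 1022.010, monitor 1019.994 in the customary late window, and identify and integrate the peaks as usual.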